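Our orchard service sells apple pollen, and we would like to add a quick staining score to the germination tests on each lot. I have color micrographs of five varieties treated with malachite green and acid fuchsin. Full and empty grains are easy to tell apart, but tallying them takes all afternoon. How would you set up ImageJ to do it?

I would run Analyze Particles with different lower size limits for the two channels. In red, which gives the total, go beneath the smallest empty grain. In green, which gives the viable count, stop just beneath the smallest full grain of any variety. Your score is 100 × green / red.

Viable pollen can carry little fuchsin-positive droplets, probably cytoplasm, that register in green alone. One permissive limit could therefore overrate the same variety lot after lot. This advice comes from grapevine, so validate it with overlays and manual tallies for each apple variety.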